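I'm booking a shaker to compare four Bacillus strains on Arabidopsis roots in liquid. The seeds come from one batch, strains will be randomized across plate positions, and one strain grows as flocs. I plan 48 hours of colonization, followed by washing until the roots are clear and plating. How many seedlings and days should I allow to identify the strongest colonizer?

Position effects would be most people's concern, but your randomization handles those. The schedule depends more on the step that separates what you count from what you discard. If that step favours one type, replication preserves the bias. Seawater filters, for instance, let the smallest microbes escape, so surveys keep underrating them.

Your wash disadvantages bulky growth instead. The floc-former's thick biofilm can shear off, leaving a strong colonizer with an ordinary score.

Allow four days, plus time for colonies to grow, and at least eighteen seedlings per strain. Add spares to photograph before and after rinsing, which should be just two slow dips. Colonize twelve, and harvest six at 48 hours. Pair the others with the six sterile seedlings in fresh medium, and harvest those newcomers 48 hours later. Rank both assays separately, favouring spread if they disagree and the photographs show major losses.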